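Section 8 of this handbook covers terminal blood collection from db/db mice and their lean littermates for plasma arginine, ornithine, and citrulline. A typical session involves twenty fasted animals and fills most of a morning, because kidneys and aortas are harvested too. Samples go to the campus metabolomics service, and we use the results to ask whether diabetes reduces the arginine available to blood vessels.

1. Station a centrifuge and a second person at the dissection bench. Blood must not queue, since two hours on ice can give arginine readings under 20 µM with ornithine over 150 µM, probably through arginase activity.
2. Collect into EDTA and spin that tube immediately. Anticoagulant, chilling, and a smooth draw do not ensure preservation.
3. Transfer and quick-freeze the plasma, then keep it at −80°C. Write down draw and freezing times so that delays are traceable.
4. Request deproteinization promptly upon thawing, because arginase is also present in plasma.
5. Review animals individually. Arginine should normally exceed ornithine, and a sharp reversal with little change in their total points to conversion.
6. Validate any unavoidable wait beforehand, as the evidence is preliminary and the problem's frequency is unknown. Divide blood from several mice of each genotype between immediate spinning and the longest wait. Both genotypes matter because liver injury raises plasma arginase. Accept only shifts well below the expected genotype difference.
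7. Replace unvalidated held samples with new collections. Losses are too uneven for a standard adjustment.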